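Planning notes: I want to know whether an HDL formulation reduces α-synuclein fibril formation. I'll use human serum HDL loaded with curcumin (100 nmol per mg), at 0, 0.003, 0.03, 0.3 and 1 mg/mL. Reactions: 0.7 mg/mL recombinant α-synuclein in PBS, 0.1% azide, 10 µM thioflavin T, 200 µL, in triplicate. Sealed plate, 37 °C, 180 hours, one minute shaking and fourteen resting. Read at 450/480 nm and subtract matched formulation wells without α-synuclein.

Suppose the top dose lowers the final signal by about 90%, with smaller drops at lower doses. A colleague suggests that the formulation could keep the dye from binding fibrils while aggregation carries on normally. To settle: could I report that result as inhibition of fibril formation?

A dose-dependent 90% drop looks like fewer fibrils. HDL might withhold some dye, but its cargo is the bigger problem. The top dose contains 100 µM curcumin, ten times the thioflavin T concentration. Curcumin can compete for fibril sites, and its absorbance at 450 nm would be roughly 2 in these wells. That alone could remove most of the signal, with smaller losses at lower doses. Subtracting blanks removes background but cannot restore absorbed light.

So I couldn't report inhibition from this result. I'll add formulation to preformed fibrils to check for an immediate signal drop, and measure aggregation independently by pelleting and SDS-PAGE, supported by electron microscopy.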